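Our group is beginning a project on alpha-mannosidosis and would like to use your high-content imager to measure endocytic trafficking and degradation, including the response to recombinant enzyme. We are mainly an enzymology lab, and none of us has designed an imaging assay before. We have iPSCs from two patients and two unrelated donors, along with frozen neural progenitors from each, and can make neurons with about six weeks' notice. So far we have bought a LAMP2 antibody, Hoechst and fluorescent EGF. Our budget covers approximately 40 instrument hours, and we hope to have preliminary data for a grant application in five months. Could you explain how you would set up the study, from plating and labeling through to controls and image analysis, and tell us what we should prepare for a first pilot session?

Plan around two cargoes in neurons, since a storage disease defect can spare EGF receptor and appear only after differentiation, hiding any enzyme rescue. Add the coxsackievirus and adenovirus receptor (CAR), which enters through lipid rafts, though whether alpha-mannosidosis affects it is uncertain. Pilot with progenitors, and begin differentiating neurons now.

1. For a three hour pilot, bring all four lines in one coated 96 well imaging plate per cargo, about 15,000 cells per well, in triplicate.
2. Withdraw EGF overnight, pulse fluorescent EGF (100 ng/mL, 10 minutes), wash and chase for 0, 30, 60 and 120 minutes. For CAR, bind canine adenovirus type 2 fiber knob (200 ng/mL, 15 minutes, 4°C), wash and chase at 37°C for 0, 30 and 120 minutes. Recheck timings in healthy neurons.
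3. Fix in 4% paraformaldehyde and stain with LAMP2 (using saponin) and Hoechst, plus anti-CAR on its plate. Include unstained, single color and 100 nM bafilomycin controls.
4. Image nine fields per well at 40x, measuring each cargo's loss, LAMP2 overlap and lysosome area per cell.
5. Next, titrate enzyme for 72 hours, confirming uptake enzymatically, and test both cargoes in treated and untreated neurons even if progenitors look normal. Allow 10 hours for progenitors and 24 for three neuronal differentiations (your replicates), finishing by month four.

Buy bafilomycin, fiber knob, CAR and MAP2 antibodies, secondaries and DQ-BSA, your fallback if neurons bind little EGF.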